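When consecutive heated-tobacco sticks are puffed through tubing and a filter into an online gas analyser, the nicotine signal drifts. For the first sticks, nicotine peaks with the other gases. Over successive sticks, it arrives progressively later. Discarding the first sticks as conditioning therefore throws away the readings with the least delay. This happens with IQOS measured by infrared spectroscopy (FTIR), and the warning sign is a widening gap between nicotine and the volatile gases. The nicotine concentration may also fall, though a lower peak need not mean a lower total yield.

Reference cigarettes do not show this growing lag, so a cigarette run cannot rule it out. Build-up does, however, reduce how much sample reaches the analyser with both products.

The likely explanation for the lag is that nicotine deposits in the sampling path and later evaporates again. Another possibility is that a loaded filter slows the flow and lengthens an existing delay at the walls.

Keep the first sticks, and calculate yields from the first three or four of a run. This is a workable method, though it is not known to give more accurate yields than using later sticks or a conditioned path. Treat any yield calculated from peak concentration as an upper limit.

To check your setup, run ten or more sticks from a clean path and fresh filter, logging nicotine's lag behind a volatile gas and its integrated yield, including the tail. Then clean the path, replace the filter and run one more stick to see whether the original signal returns.

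Whether the drift extends to other heated products, line materials or analysers is uncertain, so run this check on them before discarding anything as conditioning. If timing and yield hold steady, keep all the sticks. If they drift, first try runs of three or four sticks, starting each run from a clean path and fresh filter, and confirm the yield against direct pad collection.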